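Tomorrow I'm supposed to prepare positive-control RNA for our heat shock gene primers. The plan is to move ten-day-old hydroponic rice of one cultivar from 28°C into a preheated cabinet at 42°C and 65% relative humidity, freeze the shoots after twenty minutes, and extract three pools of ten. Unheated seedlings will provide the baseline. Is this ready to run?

These are the settings at which heat assays can turn into tests of water retention. Hot air draws water out faster than roots can restore it, and over days the shoots may dry fatally, which probably explains why saturated air saves more of them.

That outcome needs time for a deficit to build, and my plants will be in liquid nitrogen after twenty minutes. Heat shock genes switch on rapidly, so twenty minutes should give detectable induction, even though many peak an hour or two into heating. I need only that response, with no survival to interpret.

The plan can go ahead at the usual humidity. I'll confirm that the cabinet has reached temperature, stagger the transfers so every pool gets the same exposure, freeze immediately, and process the unheated shoots alongside.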